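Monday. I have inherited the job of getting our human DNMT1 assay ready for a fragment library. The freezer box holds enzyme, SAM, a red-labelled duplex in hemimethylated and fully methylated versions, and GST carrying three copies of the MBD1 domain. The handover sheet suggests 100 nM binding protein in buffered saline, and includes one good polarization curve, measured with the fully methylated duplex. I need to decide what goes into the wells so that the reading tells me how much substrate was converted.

That curve only tells me that the protein binds. I need it to tell two duplexes apart, and at 150 mM NaCl I should expect essentially no preference. Three domains give more signal than one, but probably also more nonspecific electrostatic binding. My starting point will therefore be 400 mM NaCl and 1.5 µM protein, well beyond what the sheet suggests.

Those numbers rest on one DNA sequence, and experience elsewhere is mixed, so I must check them with ours. Competitor DNA is untested as a replacement for salt, and I won't count on it.

First, I'll put each probe at 20 nM in 20 mM HEPES, pH 7.4, 0.5 mM EDTA and 0.5 mM DTT. I'll titrate protein at 150, 300, 400 and 500 mM NaCl, going up to several micromolar. Salt weakens binding, so stopping early could make the best buffer look useless.

Next, I'll fit both dissociation constants and calculate r = Kweak/Ktight. I want a large r with the fully methylated curve still approaching its plateau. The protein concentration belongs near √(Kweak × Ktight). Assuming simple binding and excess protein, my window is (√r − 1)/(√r + 1) of the full span, so tenfold selectivity buys about half.

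Then I'll mix standards from 0 to 100% fully methylated, wait 10–15 minutes, and check linearity and Z′.

DNMT1 is inhibited by salt, so it gets its own NaCl-free reaction buffer. If the starting conditions hold, I'll finish each reaction with an equal volume of 3 µM protein in 800 mM NaCl. That stops turnover, makes detection selective, and releases the probe from DNMT1, which would otherwise raise polarization itself.

Finally, I'll counter-screen hits against an enzyme-free 1:1 mixture of substrate and product to catch fragments that disturb detection. If we ever change constructs, I'll repeat the salt series.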